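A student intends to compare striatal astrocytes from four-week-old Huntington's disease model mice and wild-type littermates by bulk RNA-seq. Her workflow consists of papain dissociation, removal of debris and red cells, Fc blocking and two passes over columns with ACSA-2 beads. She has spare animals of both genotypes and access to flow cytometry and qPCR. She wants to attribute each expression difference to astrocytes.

**1. Why might that attribution fail?**

Bead eluates from actively myelinating mouse forebrain can contain about one O4-positive cell in three, O4 being an oligodendroglial marker. The estimate is rough and comes from another colony, and the cause is unknown. If her genotypes carry different amounts, the mixture alone can produce apparent differential expression.

**2. What should she do with the spare animals?**

She should stain each genotype's eluate for ACSA-2, O4, viability and a cell-permeant nuclear dye. Rare O4-positive cells mean her workflow can stay, while mostly debris or doublets call for better cleanup. If intact positive cells are common or unequal, she should apply anti-O4 beads first and select astrocytes from the flow-through.

**3. How would she know that depletion helped?**

It removes most O4 signal, but beads could mask staining and myelin transcripts can survive. She should split one suspension, deplete half, and compare astrocyte recovery and Mag relative to Aqp4 by qPCR. If recovery is acceptable and Mag falls, she should deplete both genotypes. Otherwise she should switch to fluorescence sorting.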